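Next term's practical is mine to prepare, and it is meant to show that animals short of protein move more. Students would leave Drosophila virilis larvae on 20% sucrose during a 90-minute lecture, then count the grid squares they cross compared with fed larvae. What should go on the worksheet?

I could be demonstrating thirst by accident. Foraging third-instar D. melanogaster drink about twice as much after this treatment, and water alone restores roughly normal crawling, so thirst probably drives their speed. D. virilis needs its own check.

I'll have students measure dyed-water intake and split one treated batch between water and fresh 20% sucrose for 15 minutes, rinsing and handling both halves and the fed controls alike. Slowing only on water suggests water balance or sugar load, while slowing in both suggests handling or time. The worksheet will require that comparison before any conclusion about protein.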